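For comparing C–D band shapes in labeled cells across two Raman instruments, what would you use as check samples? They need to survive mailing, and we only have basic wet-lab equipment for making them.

I'd send a small kit, measured before mailing and again on return:

- Solid palmitic acid-d31 provides a narrow, ordered C–D band. Seal the powder under a coverslip and average five to ten positions.
- DMSO-d6 in a tightly sealed glass vial provides a uniform C–D signal, making it your best test of instrument differences.
- About 5% palmitic acid-d31 in oleic acid mimics fluid droplets. Send it in a full amber vial, then warm until clear and cool before use.
- A silicon chip checks the wavenumber offset at 520.7 cm⁻¹.

Measure at the same temperature, and if resolution differs, broaden the sharper instrument's spectra until the DMSO bands match. Fixed labeled cells make a useful final comparison, but shipping temperatures can change their lipid order.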